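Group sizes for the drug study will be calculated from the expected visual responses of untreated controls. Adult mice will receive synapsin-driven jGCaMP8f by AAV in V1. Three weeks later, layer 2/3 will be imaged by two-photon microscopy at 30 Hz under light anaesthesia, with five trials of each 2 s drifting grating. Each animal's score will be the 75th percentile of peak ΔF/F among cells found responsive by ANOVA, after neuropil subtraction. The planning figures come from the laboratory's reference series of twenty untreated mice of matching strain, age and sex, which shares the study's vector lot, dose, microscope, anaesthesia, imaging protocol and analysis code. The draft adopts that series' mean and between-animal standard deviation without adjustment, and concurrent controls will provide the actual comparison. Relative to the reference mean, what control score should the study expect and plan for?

Peak ΔF/F depends heavily on how it is measured. jGCaMP8f produces brief transients, so sampling at 30 Hz can miss some peaks, while taking a maximum from noisy traces can inflate others. Five trials give the ANOVA limited power and favour cells with strong responses, and neuropil subtraction alters the baseline by which each response is divided. These effects would matter if the planning figure came from another indicator or analysis. Here the reference mice were measured with the same imaging protocol and code, so the effects are already contained in their mean and give no reason for a correction.

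Expression and brain state could also shift the score, but the vector lot, dose and anaesthesia are shared, as are strain, age and sex. Nothing described suggests that the new controls will express more indicator or respond less vigorously. The 75th percentile is also calculated within each mouse, and the standard deviation is taken between mice, so the calculation uses the right unit and does not mistake many cells for many independent animals.

What remains is ordinary uncertainty. With twenty mice, the standard error of the reference mean is about 0.22 of the between-animal standard deviation. The standard deviation is itself uncertain by roughly 16%, so the achieved power may be somewhat higher or lower than calculated. Neither uncertainty points to a shift in the expected control score. Gradual changes in equipment or surgical skill are possible, but none is indicated, and concurrent controls protect the drug comparison from any drift that affects both groups. An arbitrary adjustment would simply move the estimate away from the best evidence available, and could waste animals or leave too few.

The study should expect a control score equal to the reference mean and calculate its group sizes as drafted. The observed control mean will not match exactly, and for a group of about twenty a difference of up to roughly 0.6 standard deviations would be unremarkable. The planning figures can be adopted with good confidence.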